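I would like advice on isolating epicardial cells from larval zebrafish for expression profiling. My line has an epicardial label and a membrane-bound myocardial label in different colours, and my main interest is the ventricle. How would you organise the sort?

Begin by imaging whole hearts at the age you will sort, and find any epicardial cells showing both labels. Some ventricular ones carry weak myocardial signal, so routinely excluding double positives loses them and probably tilts your sample towards the outflow tract.

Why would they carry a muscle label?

That is unresolved. They may weakly express the transgene, or neighbouring muscle membrane may travel with them, possibly bringing RNA. Exclusion loses them either way. If your images place them on the ventricle, keep them, and compare epicardial and sarcomeric transcripts against sorted cardiomyocytes to detect gross contamination.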